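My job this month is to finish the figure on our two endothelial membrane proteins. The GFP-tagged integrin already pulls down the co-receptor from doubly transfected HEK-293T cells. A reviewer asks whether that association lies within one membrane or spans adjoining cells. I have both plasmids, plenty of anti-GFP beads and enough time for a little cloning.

Most people would start by plating integrin-only cells with co-receptor-only cells. I will include that, but a blank would not answer the reviewer. The integrin might reach across only when co-receptor sits beside it, and good surface staining would not exclude that.

The dish I really need pairs integrin plus HA-co-receptor cells with cells carrying only V5-co-receptor. Any V5 on the beads must then have come from a neighbour, whereas HA is ambiguous. Both tags will be cytoplasmic and spare the binding motifs, and I will check for endogenous co-receptor.

My controls will repeat that dish without integrin, with empty-vector neighbours, and with the populations kept apart until after lysis. I will trypsinize and mix at 24 hours, harvest 48 hours later, and blot inputs and precipitates for each tag, checking that expression matches.

V5 per recovered integrin must beat the last two controls, with the first clean. If it does so only with HA-co-receptor present, I will report a spanning complex that needs local co-receptor, possibly as a bridge. Precedent is thin, so I cannot predict the outcome.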